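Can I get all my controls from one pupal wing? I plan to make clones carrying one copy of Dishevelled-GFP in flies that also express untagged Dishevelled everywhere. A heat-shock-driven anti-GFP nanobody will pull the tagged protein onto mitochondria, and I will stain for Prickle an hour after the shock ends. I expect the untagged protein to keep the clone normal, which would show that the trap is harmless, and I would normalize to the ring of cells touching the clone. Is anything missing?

Both of your controls can respond. Trapping tagged Dishevelled releases Prickle from junctions into the cytoplasm even with the untagged protein at its usual level. The release also reaches cells with no tagged protein on the distal side of the clone, though not the proximal side. Dividing by the whole ring would therefore shrink a real effect. Null clones give no warning, as they show no release.

Shock for two hours at 38°C, no longer, and fix one batch straight away and another an hour on. After protease cleavage of Dishevelled, Prickle is back on membranes within that hour, so I would not gamble on a late sample with the trap. Stain Flamingo and Diego too, and include unshocked, heat-only and nanobody-without-target pupae.

Measure cytoplasmic signal in a circle of constant size, clear of membranes, inside the clone and then cell by cell outward on each side. Average each position per wing.

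Drop the rescue argument, and normalize to cells beyond the point where the distal signal levels off, or to separate shocked pupae.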